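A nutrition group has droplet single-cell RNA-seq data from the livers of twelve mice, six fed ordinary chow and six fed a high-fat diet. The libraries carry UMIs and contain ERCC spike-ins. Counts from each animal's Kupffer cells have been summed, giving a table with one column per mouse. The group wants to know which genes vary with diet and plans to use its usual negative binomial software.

A hasty gene list judged against counting noise alone would mistake ordinary differences between mice for effects of diet. The right variance follows from how each column arises.

Suppose a gene makes up a fraction p_j of the Kupffer cell transcripts in mouse j. Capturing N_j molecules gives a count k_j that is approximately Poisson(N_j × p_j). Mice on the same diet are not identical, so let p_j have mean p and variance φp². Writing μ_j = N_j × p, the law of total variance gives

var(k_j) = E[N_j p_j] + var(N_j p_j) = μ_j + φμ_j².

Fitting this curve causes trouble when the goal is a purely technical baseline for individual droplets. There, φ can absorb unequal depth, real biology or noise peculiar to spike-ins, so one excludes the ERCCs and calculates a depth-adjusted Poisson baseline. Labs report mixed results with that baseline, and anyone using it should check it on a uniform RNA control.

Here, however, each column is a mouse. Biological variation among animals is part of the background that a diet effect must exceed. It belongs in φ, and the group should proceed as planned.

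1. Keep endogenous genes with enough counts to test. Spike-ins say nothing about variation among animals.
2. Estimate a normalised library size for each mouse, and use its logarithm as an offset.
3. Specify a negative binomial model containing diet and any known batch.
4. Estimate each gene's φ under that model, shrinking it towards the fitted trend across genes.
5. Test the diet coefficient, control the false discovery rate, and report fold changes.
6. Inspect the dispersion plot and check that no single animal drives a leading result.

The fitted term matters most for abundant genes. At a mean of 1,000 counts, a φ of 0.05 makes the variance about fifty times the counting variance.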